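Cas13 is used to destroy or block chosen messenger RNAs in the cytoplasm. Its guide RNAs, however, remain mostly nuclear when made from the customary U6 promoter, so an excellent guide sequence may be rejected as ineffective.

Similarly, a protein destined for the chloroplast's internal membranes can stop in its fluid interior when leaf cells are kept dark, probably for want of a proton gradient. The observer then assigns it the wrong home. Both errors mistake interrupted transport for a property of the molecule.

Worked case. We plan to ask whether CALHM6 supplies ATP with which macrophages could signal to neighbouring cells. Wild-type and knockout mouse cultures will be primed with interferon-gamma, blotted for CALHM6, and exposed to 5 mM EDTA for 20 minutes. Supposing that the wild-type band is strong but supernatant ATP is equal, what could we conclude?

Only production has been verified, and undelivered molecules look inactive. The channel corresponds to the stranded guide, and the plasma membrane to the cytoplasm. As in the leaf, arrival probably depends on cell state. Ruling out a signalling role would thus risk a false negative.

Equal readings are in fact expected, because CALHM6, unlike CALHM1, does not detectably release ATP on brief calcium withdrawal. An informative test keeps calcium normal and gives resting cells 50 µg/ml poly(I:C) plus 100 ng/ml LPS. Include the ATP-breakdown inhibitor ARL 67156 at 1 mM from the outset, sample after three undisturbed hours, and compare each genotype's rise over inhibitor-only wells.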